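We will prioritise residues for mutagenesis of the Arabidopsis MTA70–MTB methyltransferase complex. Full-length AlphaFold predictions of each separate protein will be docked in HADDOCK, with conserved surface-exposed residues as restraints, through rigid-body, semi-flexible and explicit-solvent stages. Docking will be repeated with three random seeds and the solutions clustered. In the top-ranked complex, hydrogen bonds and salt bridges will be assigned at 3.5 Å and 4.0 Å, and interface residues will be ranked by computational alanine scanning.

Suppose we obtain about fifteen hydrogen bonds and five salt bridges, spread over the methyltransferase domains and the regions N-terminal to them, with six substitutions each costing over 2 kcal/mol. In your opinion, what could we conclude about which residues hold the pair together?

Distance cutoffs of 3.5 and 4.0 Å are meaningful when atoms are placed to within about an ångström, and alanine-scanning energies are generally calibrated on experimental structures of folded complexes. Here the inputs are full-length predictions of isolated proteins. The methyltransferase cores are probably reliable, but the long N-terminal regions of MTA70 and MTB are likely to include extensive disorder, as well as helices whose positions relative to the cores are uncertain. Errors there can reach tens of ångströms, far beyond what semi-flexible refinement repairs.

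Docking nevertheless treats those segments as real surfaces, and refinement creates plausible hydrogen bonds wherever they touch. The error does not cancel between wild type and alanine mutant, because the calculation measures the loss of a contact that may never have existed. It also largely omits the cost of ordering a flexible chain. Three seeds reuse the same coordinates, so they can agree on the same artefact. Since the reported contacts extend into these regions, this could affect a substantial part of the ranking.

Even the core contacts are not automatically safe. Misplaced tails can obstruct the true interface and displace the whole pose, while conserved exposed residues may serve cofactor, RNA or other partner binding. Fifteen hydrogen bonds and five salt bridges could readily occur in an incorrect complex.

The results therefore would not establish which residues hold the pair together. The N-terminal contacts should be presumed artefacts unless independently supported, and the core contacts treated as provisional. Each of the six candidates should be checked against pLDDT and predicted aligned error, followed by redocking of trimmed, confident domains and joint prediction of the heterodimer. Residues that persist and match the human METTL3–METTL14 interface, most likely between the two methyltransferase domains, deserve priority for mutagenesis, with binding assays and controls for expression and folding.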